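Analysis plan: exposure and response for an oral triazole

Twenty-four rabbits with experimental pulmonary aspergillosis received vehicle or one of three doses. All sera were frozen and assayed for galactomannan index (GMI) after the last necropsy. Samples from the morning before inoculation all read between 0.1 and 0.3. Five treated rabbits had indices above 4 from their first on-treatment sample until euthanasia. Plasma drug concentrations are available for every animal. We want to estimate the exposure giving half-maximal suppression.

Discarding the five flat, high profiles as artifacts would make this drug look more effective than it is. Such profiles are uninterpretable when a rabbit was already positive before infection, which is why baselines are best read while animals can still be replaced. Here every rabbit was below 0.5 before inoculation. The elevations developed afterward, so the five count as poor responders and all 24 animals enter the usual analysis.

We will fit a linked pharmacokinetic-pharmacodynamic model to obtain individual exposure, final GMI, and area under the GMI curve. Each of the two responses will then be fitted to

E = E0 − Emax × X^H/(X50^H + X^H),

where E0 is the untreated response, Emax the maximal reduction, X exposure, X50 the half-maximal exposure, and H the slope. We will report X50 with its confidence interval.

Routine checks will confirm that vehicle controls rose and will compare the poor responders with their lung findings. No baseline correction or exclusion is needed, and the batched results stand as measured.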